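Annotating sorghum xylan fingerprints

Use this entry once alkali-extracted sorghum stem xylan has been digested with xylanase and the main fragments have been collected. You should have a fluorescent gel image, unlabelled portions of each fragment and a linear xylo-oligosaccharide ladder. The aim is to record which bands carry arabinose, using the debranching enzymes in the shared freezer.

A quick annotation based on GH62 would label some branched bands arabinose-free. Arabinose can withstand lengthy digestion with plentiful GH62 if the next xylose holds arabinose or glucuronic acid.

1. Note linkages, caps and neighbouring decorations for each candidate, because all three affect cleavage.
2. Try our stocks on known isolated and adjacent branches, because the supporting evidence is sparse and not all labs see the same behaviour.
3. Set up GH62 and GH51 separately, because GH51 can reach crowded arabinose. Include an isolated-arabinose control to expose dead enzyme.
4. Score against an undigested lane, because mobility does not track sugar count. Record shifts with both enzymes as probably isolated, and shifts with GH51 only as probably crowded.
5. Treat bands resisting both with a cap-removing GH3, because arabinose may be hidden under xylose. Failure is inconclusive, as crowding might also impede GH3.
6. Match fully debranched products to the ladder and obtain tandem MS or NMR data, because resistance cannot establish position or linkage.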